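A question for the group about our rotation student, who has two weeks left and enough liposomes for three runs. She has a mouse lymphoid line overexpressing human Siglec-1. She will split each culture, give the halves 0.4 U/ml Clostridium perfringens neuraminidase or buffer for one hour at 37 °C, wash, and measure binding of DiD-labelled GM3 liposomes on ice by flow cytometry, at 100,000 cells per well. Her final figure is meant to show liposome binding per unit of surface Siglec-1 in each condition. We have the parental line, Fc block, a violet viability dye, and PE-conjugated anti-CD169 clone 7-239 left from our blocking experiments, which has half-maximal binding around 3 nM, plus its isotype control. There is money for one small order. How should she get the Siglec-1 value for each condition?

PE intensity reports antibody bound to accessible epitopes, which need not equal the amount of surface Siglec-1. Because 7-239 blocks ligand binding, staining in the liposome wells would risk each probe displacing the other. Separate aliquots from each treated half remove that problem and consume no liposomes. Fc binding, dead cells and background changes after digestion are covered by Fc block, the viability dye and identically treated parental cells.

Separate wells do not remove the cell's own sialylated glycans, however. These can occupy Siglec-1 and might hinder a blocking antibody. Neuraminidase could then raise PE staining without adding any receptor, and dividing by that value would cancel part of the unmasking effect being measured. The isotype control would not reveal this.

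What remains to be decided is whether titration could rescue the clone. Simple competition would shift the curve, whereas persistent obstruction of some epitopes could lower its plateau. A higher plateau after digestion could therefore mean either more receptor or better access, and 7-239 alone could not distinguish them. The denominator needs a probe that is largely indifferent to sialylation.

No argument from affinity or blocking activity identifies such a probe. It has been found experimentally that 7-239 stains more strongly after desialylation despite its nanomolar binding, while 7D2, another blocking clone, rises only slightly. That knowledge is limited to overexpressing cells like hers, and it makes 7D2 an approximate measure of abundance.

She should order PE-conjugated 7D2 now and first titrate it on both halves of a culture, which costs no liposomes. Staining separate wells with 7-239 in that pilot will reveal masking as a rise that 7D2 does not share. In each binding run, she should then stain liposome-free sister wells with 7D2 on ice and take the live-cell median PE, minus that of matched parental cells, as each condition's Siglec-1 value. Background-subtracted DiD divided by that value gives the final figure.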